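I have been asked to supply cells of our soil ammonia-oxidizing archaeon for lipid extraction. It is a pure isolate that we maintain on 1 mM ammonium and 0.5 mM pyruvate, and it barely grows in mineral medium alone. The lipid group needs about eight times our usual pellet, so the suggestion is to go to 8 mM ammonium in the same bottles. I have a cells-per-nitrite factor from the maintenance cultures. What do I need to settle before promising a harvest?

I need more pyruvate too, at least one mole per two of ammonium, so 4 mM. Our isolate probably needs it to scavenge peroxide, which means that oxidizing more ammonia uses more up, even though cell carbon comes from CO2. If it runs short, division could stop while nitrite keeps climbing, and my factor would promise cells that do not exist. The ratio is only a working recipe borrowed from *Nitrososphaera viennensis*, so I will count cells late in the run and check that they still rise with nitrite.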